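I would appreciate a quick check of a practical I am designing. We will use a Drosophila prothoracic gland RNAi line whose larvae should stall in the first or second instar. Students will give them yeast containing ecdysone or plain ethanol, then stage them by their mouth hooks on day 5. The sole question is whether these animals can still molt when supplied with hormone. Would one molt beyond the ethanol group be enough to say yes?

Yes, it would. A single molt is a poor guide when someone feeds precursors to find where ecdysone synthesis is failing. Cholesterol or 7-dehydrocholesterol takes most larvae with a broadly weakened pathway to a small second instar, and counting that as rescue can wrongly suggest a supply defect. Your students are only asking whether the larvae can molt when given the hormone. An extra molt shows that directly, wherever the fault in synthesis lies, so you need no precursor series.

Keep your two treatments. For each, mix 30 mg dry yeast with 57 µl water and 3 µl ethanol, including 100 µg ecdysone in the hormone paste. Put 30 larvae on each humidified apple juice agar plate at 25°C, and let the benches serve as replicates. Have students tally every instar in both groups, so that the comparison allows for animals that molt on ethanol alone.

If the hormone group is consistently a molt ahead, the class should conclude that the larvae remain able to molt in response to ecdysone.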